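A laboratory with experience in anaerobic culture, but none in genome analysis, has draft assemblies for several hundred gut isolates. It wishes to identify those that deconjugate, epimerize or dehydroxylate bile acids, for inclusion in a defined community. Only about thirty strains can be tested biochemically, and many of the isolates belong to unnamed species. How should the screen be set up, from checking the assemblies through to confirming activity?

Use the genomes to shortlist strains by gene content, since species names predict these activities unreliably. Everything can be run on Galaxy or with brief help from a bioinformatician. Check assemblies with CheckM2, keeping those above 90% completeness and below 5% contamination, and restreak any that look mixed. Classify with GTDB-Tk, which places unnamed species, collapse near duplicates with dRep at 99% identity, and annotate with Bakta.

Search the proteins against experimentally characterized enzymes using BLASTP or HMMER, as automatic annotations are unreliable here. For deconjugation, seek bile salt hydrolases with the catalytic N-terminal cysteine, using a tree to separate them from penicillin V acylases. Epimerization needs paired α and β hydroxysteroid dehydrogenases, which can come from different strains, and is the least certain prediction. For dehydroxylation, require baiE clustered with most of the bai operon, including baiCD and baiH, checking contig ends for split clusters. Scattered hits are usually homologs with other functions. Include divergent references such as Eubacterium sp. c-25 and Oscillospiraceae carriers, and keep candidates lacking baiG or baiI, which producers can do without.

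Allocate roughly eight test places to bai candidates, twelve to epimerizers, six to deconjugators and four to predicted negatives, favoring strains with several activities. Incubate anaerobically with 100 µM taurocholate, glycocholate, cholate or chenodeoxycholate, sampling at 0, 24 and 72 hours. Include sterile medium and Clostridium scindens ATCC 35704, and use LC-MS with standards that resolve epimers.

Finally, test the assembled community on conjugated substrates, because dehydroxylators often depend on a partner for deconjugation.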